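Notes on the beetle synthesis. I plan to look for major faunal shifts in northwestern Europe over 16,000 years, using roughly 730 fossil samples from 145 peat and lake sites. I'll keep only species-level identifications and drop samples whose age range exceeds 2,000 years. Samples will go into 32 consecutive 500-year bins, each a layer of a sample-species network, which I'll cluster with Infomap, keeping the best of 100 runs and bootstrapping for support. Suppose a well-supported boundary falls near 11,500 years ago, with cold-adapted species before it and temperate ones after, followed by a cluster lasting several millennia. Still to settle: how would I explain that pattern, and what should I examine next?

Your bins could influence the boundary, since it can only fall on a bin edge, and samples with age ranges approaching 2,000 years can straddle it. That could move or blur the transition by roughly a bin. To create it, though, binning would have to sort cold-adapted from temperate species and keep them apart over many layers, which arbitrary edges won't do.

A change in sampled sites could also imitate turnover, but it would require a wholesale swap from northern or upland sites to southern lowlands at that moment. That is much less likely than a response to the large warming already known at this time.

I would read the boundary as the Younger Dryas to Holocene transition, about 11,700 years ago, which matches within your resolution, assuming calibrated ages. Beetles shifted their ranges quickly as summers warmed, and the long cluster reflects a persistent temperate fauna under a steadier climate. Next, identify the species driving the split, compare their thermal tolerances and habitats, and check turnover within sites spanning the boundary. Shifted bins and resampled ages will show how tightly it is dated. Then examine whether the long cluster's end tracks woodland change or farming.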